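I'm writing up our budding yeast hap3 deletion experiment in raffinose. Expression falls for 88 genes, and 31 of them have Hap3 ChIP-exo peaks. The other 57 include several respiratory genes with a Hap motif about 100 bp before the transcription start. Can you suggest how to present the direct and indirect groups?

Add a third group, "possibly direct, binding unconfirmed," for genes with a proximal motif but no peak. ChIP can miss about a third of this complex's occupied sites, particularly near transcription starts, where your motifs lie.

Scan all 57 promoters through 100 bp downstream of the start, reserving "likely indirect" for those without motifs. Another good ChIP dataset may recover many sites, but a second blank cannot rule binding out. Retain the candidates until you test them without crosslinking or antibodies, by UV damage footprinting or motif mutation.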